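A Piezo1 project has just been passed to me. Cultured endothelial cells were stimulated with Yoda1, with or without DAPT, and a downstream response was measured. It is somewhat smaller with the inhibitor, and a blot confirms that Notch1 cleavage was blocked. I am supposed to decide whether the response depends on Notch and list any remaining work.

The blot tells me that DAPT reached its target, but did both groups receive the same input? At 10 µM, DAPT can take roughly 30% off Yoda1-evoked calcium entry. Anything downstream of calcium might shrink, and the blot would look identical. Near-total loss would be more persuasive than what I have.

That figure comes from narrow evidence, so I need my own. I will record fura-2 in sister wells with identical dosing and timing, integrate the baseline-subtracted ratio through the sustained phase, and remove the corresponding no-agonist signal. Then I will compute 1 − (DAPT area / vehicle area). I cannot use that as a correction, because the output need not track calcium linearly.

I also need a block that leaves entry alone. I will inhibit ADAM10 with 5 µM GI254023X and, since both proteases cut other proteins, knock down NOTCH1. Each needs cleavage and calcium checks. A smaller response with intact calcium would support dependence, whereas an effect unique to DAPT would point upstream.

For now, I will report a modest DAPT effect that reduced calcium entry could explain.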